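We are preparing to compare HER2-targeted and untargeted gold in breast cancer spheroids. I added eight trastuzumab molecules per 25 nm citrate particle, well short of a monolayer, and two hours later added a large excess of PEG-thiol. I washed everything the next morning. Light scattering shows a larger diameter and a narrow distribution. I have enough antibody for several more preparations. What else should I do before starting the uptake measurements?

First establish that trastuzumab is still there, since PEG alone increases the diameter. Despite its head start and the spare surface, adsorbed IgG can drop below detection during your treatment, probably because thiol takes its place. Reports conflict, so test your batch beside a sulfur-anchored one.

Make that batch by reacting 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate with trastuzumab at 2.5:1, overnight at 4 °C in pH 8.6 HEPES-buffered saline. Combine with fresh gold for two hours at 4 °C, then repeat your backfill and washes. Roughly half should stay, giving about four per particle.

Count particles at 450 nm (ε ≈ 1.1 × 10⁹ M⁻¹ cm⁻¹). Treat both batches with DTT, then SDS at 95 °C for 15 minutes. Run the gold-free supernatants alongside native and PEGylated standards, stain fluorescently, and take the molar ratio of antibody to particles. An empty lane means less than your weakest visible standard.

Move to spheroids once a batch has measurable antibody and binds HER2-positive cells better than PEG-only gold.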